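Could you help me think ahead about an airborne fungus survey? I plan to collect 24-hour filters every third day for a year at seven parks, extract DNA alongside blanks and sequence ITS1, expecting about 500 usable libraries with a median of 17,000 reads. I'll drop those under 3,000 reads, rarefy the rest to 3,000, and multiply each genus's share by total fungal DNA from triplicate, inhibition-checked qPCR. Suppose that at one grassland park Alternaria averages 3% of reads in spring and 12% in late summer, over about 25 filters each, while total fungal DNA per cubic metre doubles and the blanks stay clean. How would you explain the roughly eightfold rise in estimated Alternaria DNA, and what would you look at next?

The arithmetic is a fourfold rise in share multiplied by a doubling of total DNA. A share can rise simply because other fungi decline, but your qPCR addresses that: everything other than Alternaria also rose, about 1.8-fold. Rarefaction is no concern at this abundance, since you are comparing roughly 90 reads with 360 per filter.

I would consider whether ribosomal copy number, extraction efficiency or primer preference could distort the estimate. They certainly affect comparisons between genera, and they prevent you from equating DNA with spore counts, particularly for multicellular Alternaria conidia. Within one genus at one site, however, much of that bias cancels. A changing background community could shift the ratio somewhat, but it would take a severalfold seasonal change in bias to erase your result, which is unlikely.

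I would therefore read this as a real late-summer rise in airborne Alternaria. It sporulates on senescing grasses and crops, and warm, dry, windy weather releases its conidia, as do mowing and harvesting. The survey alone won't tell you whether the source is the park or land upwind.

Next, calculate share times total for each filter, since the product of seasonal means can differ from the mean of the products, and see whether the rise is sustained or driven by a few days. Compare that series with weather, vegetation dieback and cutting dates. A simultaneous rise at the other six parks would suggest regional sources or shared weather, while an excess here would suggest a local source. Alternaria-specific qPCR on existing extracts would refine the magnitude.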